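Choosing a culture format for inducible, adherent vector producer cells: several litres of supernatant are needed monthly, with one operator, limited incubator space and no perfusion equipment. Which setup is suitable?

I'd use ten-layer stacks with manual daily harvests. One provides about 6,300 cm² and 1 L per collection, so one or two runs of four harvests should cover your month.

1. Seed about 2 to 3 × 10^8 cells, with a companion flask for microscopy.
2. Induce near 80% confluence. For Tet-off 293T cells in about 1 ng/mL doxycycline, just drain, refill with dox-free medium and change it again the next day, since rinsing can loosen cells and reduce yield.
3. Collect and refill daily, ideally through a tubing cap, which makes solo handling easier.

Five-layer stacks are better if lifting or shelf clearance is awkward, and HYPERFlasks (1,720 cm², about 560 mL each) suit very tight incubators. A fixed-bed reactor generally pays off only at tens of litres. Pilot a two-layer vessel first and titer each day separately, since the useful harvest window determines how many stacks you need.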